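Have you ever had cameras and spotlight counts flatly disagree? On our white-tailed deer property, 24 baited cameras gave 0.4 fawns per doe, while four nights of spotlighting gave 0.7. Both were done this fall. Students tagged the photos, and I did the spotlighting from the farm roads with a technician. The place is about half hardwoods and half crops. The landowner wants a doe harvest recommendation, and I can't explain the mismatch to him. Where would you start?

I'd start with the photo tags. These methods often disagree, and my first suspect is fawns tagged as does once their spots faded. Mislabelling just 12 of 70 fawns alongside 100 does turns 0.7 into about 0.5. Reclassify about 200 random antlerless photos blind, using head shape and body proportions. If your ratio jumps, retag the set.

Next is bait, which tends to underrepresent fawns because adults dominate the pile and rack up photos. Recalculate using visits separated by 30 minutes, and see whether a few cameras drive the result.

The spotlight figure could also be off, since roads mostly sample fields and yearlings can pass for fawns at night. Compare field-edge with hardwood cameras: if the edges give nearly 0.7, habitat is the likely explanation. Check each night separately too, because with only 50 different does, sampling error alone could cover much of the gap.

If it stays unresolved, tell the landowner that cameras at bait tend to miss fawns while spotlights cover only part of the property. Plan on 0.4 and take a cautious 10 to 15% of does if he wants stable numbers, or more if browse or crop damage is heavy. Collect jawbones and lactation status from harvested does as an independent check.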